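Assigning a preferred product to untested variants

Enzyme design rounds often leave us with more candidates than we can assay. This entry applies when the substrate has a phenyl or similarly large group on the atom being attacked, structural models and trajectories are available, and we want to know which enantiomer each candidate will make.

Selectivity reflects competing transition states, whose crowding and orbital alignment classical trajectories never sample.

1. Set aside unvalidated near-attack counts, because for such substrates even exhaustive sampling can leave them at chance.
2. Locate both transition states in a density functional cluster of 300–350 atoms, so that the pocket walls are included.
3. Subtract the wanted state's energy from the unwanted state's, because this gap gives enantiomeric excess as roughly tanh(gap/2RT).
4. Confirm that known variants of opposite preference come out correctly, since validation remains sparse. Trust sign over magnitude.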